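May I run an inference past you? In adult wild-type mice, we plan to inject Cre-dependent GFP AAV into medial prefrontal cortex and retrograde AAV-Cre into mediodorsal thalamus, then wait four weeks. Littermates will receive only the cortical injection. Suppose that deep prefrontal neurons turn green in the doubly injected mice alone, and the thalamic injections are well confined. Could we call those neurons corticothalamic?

Cre-independent leak would be most people's concern, but blank littermates would answer it.

Naming cells by their Cre expression can also go wrong when a driver transgene marks different classes in different areas. Prefrontal Ntsr1-Cre is an example: depending on the lab, it labels sparse layer 5a cells that innervate accumbens or mainly layer 6 cells that innervate thalamus. With those mice, you would have to verify the line, stain the layers and inspect both targets.

That problem requires a driver line to be choosing the cells, and your mice are wild type. Cre reaches the cortex by traveling back along axons from the thalamus, so the projection itself selects the neurons. You can call them corticothalamic and proceed as planned.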